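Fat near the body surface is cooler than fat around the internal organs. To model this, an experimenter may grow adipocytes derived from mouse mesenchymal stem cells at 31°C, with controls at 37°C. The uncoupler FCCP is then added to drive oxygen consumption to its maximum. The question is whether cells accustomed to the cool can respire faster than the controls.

Assay both groups at 31°C and again at 37°C, comparing them within each temperature. The adapted cells reach a higher maximum in the cool assay, but the customary 37°C assay hides the difference. Their basal respiration is about 2.5-fold higher in either, so the warm assay alone suggests unchanged capacity and a shrunken reserve. How widely this applies across cell types and culture conditions remains to be learned, and running both temperatures checks your own system. When the gap appears only at 31°C, keep both assays and report every maximum with its assay temperature.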